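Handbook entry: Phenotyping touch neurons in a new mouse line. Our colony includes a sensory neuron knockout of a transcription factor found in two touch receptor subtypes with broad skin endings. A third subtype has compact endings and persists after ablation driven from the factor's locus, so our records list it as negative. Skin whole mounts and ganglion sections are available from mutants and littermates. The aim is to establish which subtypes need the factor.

1. Measure the transcript in all three subtypes, because expression too weak to trigger ablation can still shape a neuron. Label control cells retrogradely from skin, perform fluorescent in situ hybridization, and subtract background from each cell's mean. Check the probe on knockout sections.

2. Order the subtypes by signal. If the compact subtype expresses the factor and ending size follows that order, predict even smaller endings after deletion. Its normal size is no lower limit. If sensitive assays detect nothing, this prediction lapses.

3. Trace endings in matched skin regions, confirming subtype with markers. Expression may vary with position, so check whether the strongest-expressing regions change most.

4. Count ganglion neurons, since selective death could mimic shrinkage.

5. Record responses across a range of touch forces. A mouse can pass a single firm test despite reduced sensitivity.

6. Set sample sizes from a pilot, because support for this approach comes from one retinal factor. Attribute behavioral changes to the compact subtype only after deleting the gene there alone.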